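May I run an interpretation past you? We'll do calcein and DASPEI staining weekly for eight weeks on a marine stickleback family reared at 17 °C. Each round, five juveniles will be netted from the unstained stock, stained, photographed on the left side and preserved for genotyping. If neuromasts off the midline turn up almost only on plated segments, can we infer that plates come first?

A weekly series can mislead if past labelling weakens present labelling, because undetected structures seem to develop late. Repeated DASPEI reportedly does this to stickleback neuromasts. The reason is unknown and results vary between labs, so people who restain fish should check against first-time siblings.

But that requires a previous exposure, and your fish come from unstained stock and never return. Week eight is as much a first staining as week one.

Go ahead with one double staining per fish, order them by plate count, and tabulate plates against neuromast pattern. Provided that you also see young plates with only midline neuromasts, your result would support plates forming first, as a sequence inferred across fish, without establishing cause.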